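A researcher studying non-infectious virus-like particles naturally assumes that structural protein pelleted from culture fluid represents particles. Yet a mutant that assembles nothing recognisable can give a strong band, probably because protein shed on membrane scraps sediments too.

Likewise, brain-atlas alignment is scored by the mismatch between an expert's landmarks. Her own misplacements enter that distance, so good software can look poor. Both measurements charge one source with what two can supply.

**Exercise**

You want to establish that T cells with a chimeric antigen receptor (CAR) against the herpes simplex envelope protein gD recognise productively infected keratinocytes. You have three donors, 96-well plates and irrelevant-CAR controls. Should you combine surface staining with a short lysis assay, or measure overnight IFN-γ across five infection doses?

**Solution**

Secreted cytokine carries no record of what provoked it. It is our band or distance, and free gD-bearing virions are our potential scraps or misplacements. Virions alone can activate a CAR against a cytomegalovirus envelope protein, so suspect the same here. Since heavier infection yields more virions, even a handsome dose curve could overstate cell recognition.

Choose staining and lysis. Look for gD on unpermeabilised keratinocytes, and for killing beyond the irrelevant-CAR control. Before interpreting any cytokines, also incubate 50,000 T cells for 24 hours with purified virions and no targets, starting with zero and 0.5–8 infectious units per cell. If only the gD CAR responds, it detects virions, and coculture cytokines must be attributed to cells, particles or both.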